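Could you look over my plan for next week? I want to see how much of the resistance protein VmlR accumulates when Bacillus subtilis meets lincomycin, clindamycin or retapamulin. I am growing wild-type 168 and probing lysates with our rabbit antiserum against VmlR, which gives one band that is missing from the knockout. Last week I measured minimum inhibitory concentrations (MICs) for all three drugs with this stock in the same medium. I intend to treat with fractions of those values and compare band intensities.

The usual approach is to dose from wild-type MICs, and it goes wrong when the cells being blotted make a tagged version of the resistance protein. A tag can weaken protection against one drug while sparing its analogue, so that situation calls for parent, tagged and knockout MICs on every drug. Your antiserum, however, detects the unmodified protein, and your MICs belong to the very strain you will treat. There is no tag cost to measure, so go ahead as planned.

Split an exponential culture into a solvent control and a dilution series for each drug, running from below 1% of its MIC to about half. Record growth throughout and harvest after the same exposure time. Load equal total protein, keep the signal within the linear range, and divide each normalised band by the solvent control. Include a knockout lane to confirm the band's identity, and repeat with independent cultures.

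Read the blots beside the growth curves, because these drugs block translation and the signal may fall at the higher doses.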